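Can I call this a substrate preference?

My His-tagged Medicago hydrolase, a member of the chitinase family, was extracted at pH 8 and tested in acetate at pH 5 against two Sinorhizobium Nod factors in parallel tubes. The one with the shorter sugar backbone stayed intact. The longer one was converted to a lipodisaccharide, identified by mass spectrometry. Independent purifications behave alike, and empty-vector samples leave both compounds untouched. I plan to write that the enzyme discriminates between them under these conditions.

Yes, that reading is sound. The time to distrust a negative from a pH 8 extraction and a pH 5 assay is when no Nod factor is cut and the only sign of life is digestion of chitin oligomers. That would call for extraction at pH 7.5, immediate glycerol and neutralisation, and a fresh assay at pH 7.

Your enzyme, however, makes a confirmed lipodisaccharide from a Nod factor in the very buffer you used for both substrates. Its activity towards this class of molecule has clearly survived purification and is detectable at pH 5, as is true of some related hydrolases. The empty-vector samples also argue against a contaminating host enzyme. Particular Nod factors can resist particular enzymes, so you have no reason to rebuild the protocol.

State that the longer compound was cleaved and that no cleavage of the shorter one was detected, giving the enzyme concentration, incubation time and detection limit. If you want a rate for the longer one, keep your present buffer and sample before a quarter of it is used up.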